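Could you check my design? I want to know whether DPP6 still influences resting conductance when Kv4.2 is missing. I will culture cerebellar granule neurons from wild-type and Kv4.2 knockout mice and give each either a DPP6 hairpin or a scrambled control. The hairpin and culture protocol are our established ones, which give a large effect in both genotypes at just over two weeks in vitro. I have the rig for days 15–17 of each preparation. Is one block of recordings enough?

Yes, one block is enough. Culture age causes trouble when these neurons are patched at 8–10 days, while their electrical properties are still changing. DPP6 knockdown then alters resting conductance much less than it does at two weeks, even against controls of the same age. Your booking falls after the cells have stabilised, and your protocol already gives a large effect there in both genotypes. An earlier session would add nothing that your question needs. Record all four groups on days 15–17, comparing each knockdown with its own age-matched scrambled control.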